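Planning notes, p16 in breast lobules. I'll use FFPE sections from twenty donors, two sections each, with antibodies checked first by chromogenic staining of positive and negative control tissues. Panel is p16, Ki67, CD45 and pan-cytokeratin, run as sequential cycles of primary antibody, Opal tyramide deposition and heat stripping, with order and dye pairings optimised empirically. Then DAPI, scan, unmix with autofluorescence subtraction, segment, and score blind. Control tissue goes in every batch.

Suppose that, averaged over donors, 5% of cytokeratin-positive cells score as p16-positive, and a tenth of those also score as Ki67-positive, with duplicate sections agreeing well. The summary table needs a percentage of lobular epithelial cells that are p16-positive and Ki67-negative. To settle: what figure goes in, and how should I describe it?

What we physically detect is dye deposited near bound antibody, so let's ask what could light up a cell without p16. Breast tissue autofluoresces, and incomplete stripping can carry one antibody into the next cycle. We subtract autofluorescence and have control tissues to reveal background. If Ki67 carryover explained the p16 signal, we would expect mostly double-positive cells, yet nine tenths lack Ki67.

Could we be hiding Ki67 instead? Earlier tyramide deposits can mask nearby epitopes, and heating can damage them. Optimising the order addresses this, and we do detect both markers together. Even if we missed half the true double positives, our result would shift by only half a percentage point.

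So we enter 5% × 0.9 = 4.5%, provided the tenth is calculated with the same donor weighting. We describe it as the mean percentage of cytokeratin-positive lobular epithelial cells scored p16-positive and Ki67-negative by multiplex immunofluorescence across twenty donors. That phenotype is compatible with senescence, but we keep the marker-based label because resting cells also lack Ki67 and p16 alone does not establish permanent arrest.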